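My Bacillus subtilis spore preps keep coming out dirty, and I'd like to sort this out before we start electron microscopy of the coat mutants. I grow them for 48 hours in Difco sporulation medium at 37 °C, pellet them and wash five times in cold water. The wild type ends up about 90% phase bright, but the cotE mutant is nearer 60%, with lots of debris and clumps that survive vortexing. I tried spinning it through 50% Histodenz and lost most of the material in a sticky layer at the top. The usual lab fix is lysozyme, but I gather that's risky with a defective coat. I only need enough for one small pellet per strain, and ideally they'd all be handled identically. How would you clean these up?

I'd skip the lysozyme, since cotE spores are sensitive to it, and use DNase followed by a lightly loaded gradient. The sticky layer is most likely DNA from lysed cells trapping spores with debris, which would also explain the clumps.

For every strain, resuspend the washed pellet in 10 mM Tris pH 7.5 with 2.5 mM MgCl2 and 0.5 mM CaCl2. Add protease-free DNase I to about 20 µg/mL and incubate for 30 minutes at 37 °C. Wash twice in cold water, adding 0.01% Tween 20 if clumps persist. If you have time, first leave the preps in water at 4 °C for several days, changing it daily, so the remaining cells lyse.

Overloading is the next likeliest problem, so use only a few mL of culture's worth per tube. Disperse it fully in 200 µL of 20% Histodenz, layer it over 1 mL of 50%, and spin at about 15,000 g for 15 minutes. Remove the upper layers completely, move the pellet to a clean tube and wash it five times in water.

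Try one cotE tube first and check the top layer by phase contrast. Bright spores caught in clumps mean you need more DNase or a smaller load. Free bright spores suggest the cushion is too dense, so try 45% for all strains. Mostly dark spores mean the gradient is working, but the mutant may be germinating, in which case harvest nearer 24 to 30 hours and keep the DNase step short.

If the gradient still fails, use repeated cold water washes, gently rinsing the loose upper layer off the pellet each time. For thin sections, 80 to 90% purity is plenty because you can recognize mature spores. Avoid sonication, SDS and proteases, which could alter the coat. Also fix a little unpurified material from each strain, since cleaning can strip loosely attached coat and remove part of the phenotype you want to see.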